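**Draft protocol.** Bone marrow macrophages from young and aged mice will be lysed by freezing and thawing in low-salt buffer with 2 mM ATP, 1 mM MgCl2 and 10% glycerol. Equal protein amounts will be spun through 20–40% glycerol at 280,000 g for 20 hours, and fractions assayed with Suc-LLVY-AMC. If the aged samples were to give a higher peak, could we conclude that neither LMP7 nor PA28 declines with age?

**Comments.** The inference treats a reaction rate as an inventory. In a complex with interchangeable parts, a missing one may be replaced or prove dispensable, so the rate need not follow it downward.

Cells without LMP7 assemble cores with β5. Depending on the report, cleavage is weaker, comparable or much stronger, and the reason for the discrepancy is unknown. PA28 loss can cost so little gradient activity that a modest rise from another source would conceal it. A higher peak could therefore accompany a decline in either protein, and the draft would wrongly exclude both.

Neither protein can be vouched for by cleavage. As laboratories have obtained mixed results, amend the protocol to include a local check:

1. First run wild-type, PA28-deficient and LMP7-deficient macrophages through this exact preparation.
2. Assay with 100 μM substrate for 30 minutes at 37°C, and set thresholds from the controls' separation and scatter.
3. Blot every young and aged lysate for both PA28β and LMP7.
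4. Judge decline from the blots, and report activity as a separate measurement.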